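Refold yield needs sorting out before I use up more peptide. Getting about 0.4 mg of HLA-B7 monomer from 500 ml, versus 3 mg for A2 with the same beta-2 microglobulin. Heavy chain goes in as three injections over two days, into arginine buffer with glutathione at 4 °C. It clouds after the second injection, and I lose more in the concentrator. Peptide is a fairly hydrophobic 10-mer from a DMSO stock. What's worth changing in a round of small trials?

My best bet is that too little peptide is binding, so heavy chain aggregates as you add more. The peptide may be a weak B7 binder or may be coming out of solution. Your A2 yield suggests the beta-2 microglobulin and buffer are fine.

First check the predicted binding, since B7 strongly prefers proline at position 2 and a hydrophobic C-terminal residue. Also dilute a little peptide into cold buffer alone and look for haze or a pellet.

Then run 10 ml trials beside your current conditions. At 10 µM, each needs only about 0.1 mg of peptide.

1. Use a known, soluble B7 binder. This is the most informative trial, because a good yield implicates your peptide, while a poor one points to the heavy chain or conditions.
2. Improve peptide delivery by adding it dropwise with fast stirring before the heavy chain, with a fresh portion before each injection. Try 5% final DMSO if it hazes, or triple the peptide if it stays clear.
3. Halve the heavy chain, to about 0.5 µM per injection, with 2 µM beta-2 microglobulin already present. Dilute it in denaturant and add it slowly to avoid local aggregation.
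4. Stop after the first injection. If you get as much monomer, the later additions are wasted.
5. Try freshly solubilized, well-washed, fully reduced heavy chain, especially if the stock is old or stored in urea.

After three days, spin, concentrate and compare monomer peaks by analytical gel filtration. Expect only about 8 µg at your current yield, so read at 214 or 220 nm in a compatible buffer, or use a W6/32 sandwich ELISA.

Much of the concentrator loss is probably misfolded heavy chain. Spin and filter beforehand, mix between short spins, and stay below about 1 to 2 mg/ml.

If only the control peptide works, refold with a UV-cleavable B7 peptide and exchange yours in, which uses far less of it.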